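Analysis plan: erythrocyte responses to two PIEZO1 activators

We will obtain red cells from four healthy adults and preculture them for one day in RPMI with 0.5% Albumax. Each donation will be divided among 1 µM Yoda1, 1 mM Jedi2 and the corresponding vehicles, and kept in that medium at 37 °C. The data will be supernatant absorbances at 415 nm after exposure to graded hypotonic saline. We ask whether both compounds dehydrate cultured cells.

The primary comparisons will be made at 6 and 24 hours. Yoda1 at this concentration acts within 30 minutes in saline containing 2 mM calcium, but needs approximately 6 hours to produce measurable dehydration in our medium. An earlier endpoint could therefore misclassify it as ineffective. We provisionally expect a similar lag for Jedi2. Secondary samples at 0.5 and 3 hours are expected to overlap vehicle.

Four-parameter sigmoid fits will provide C50, the tonicity producing half-maximal lysis. For each donor, compound and time, we will compute ΔC50 = C50(treated) − C50(vehicle), reporting individual values and their mean with a confidence interval. We will conclude dehydration when ΔC50 is negative and pellet water per dry mass, corrected for trapped medium, also falls.

Every run will include 30 minutes of 1 µM Yoda1 in the calcium-containing saline. Failure of this positive control will trigger reagent and assay checks before any null result is interpreted.

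Since the expected lag is thinly documented, the first donor will serve to bracket onset and guide additional sampling times. Onset will be reported as first detection.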